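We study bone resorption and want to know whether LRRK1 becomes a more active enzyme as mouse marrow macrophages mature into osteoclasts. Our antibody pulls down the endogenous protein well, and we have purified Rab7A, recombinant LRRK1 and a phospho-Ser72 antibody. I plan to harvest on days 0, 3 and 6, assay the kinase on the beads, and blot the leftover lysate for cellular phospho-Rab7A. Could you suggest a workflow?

Settle the detergent first. Routine lysis in 1% Triton X-100 recovers LRRK1 normally but leaves it weakly active, so a convincing pull-down can mislead you. With 0.3% CHAPS, or the costlier 1% digitonin, activity stays nearer that of recombinant enzyme.

Evidence for this is limited and comes from overexpression in human cells. Before the time course, lyse matched osteoclast cultures in Triton and CHAPS and assay both pull-downs beside your recombinant protein.

1. Lyse on ice in 50 mM HEPES pH 7.4, 0.3% CHAPS, 150 mM NaCl and 270 mM sucrose, with phosphatase and EDTA-free protease inhibitors.
2. Clarify, immunoprecipitate in the cold, and wash without Triton. Include control IgG beads.
3. Incubate with 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate for 30 minutes at 30 °C.
4. Blot and calculate (phospho-Rab7A / total Rab7A) / LRRK1 signal, which allows for expression changing during maturation.

Grow separate wells for cellular phospho-Rab7A and lyse those in Triton. The milder detergents extract only about half as much Rab7A, so raw bands from different buffers are not comparable.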